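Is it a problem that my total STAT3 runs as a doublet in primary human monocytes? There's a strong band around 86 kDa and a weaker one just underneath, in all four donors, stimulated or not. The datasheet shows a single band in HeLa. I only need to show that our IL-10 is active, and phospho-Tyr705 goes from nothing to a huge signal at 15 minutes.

No, that's the expected pattern. The strong band is STAT3α at about 86 kDa, and the weaker one is almost certainly STAT3β, a splice variant of about 79 kDa with a shorter C-terminus. Myeloid cells express appreciable amounts of it, whereas HeLa cells have mostly α. Seeing it in all four donors regardless of stimulation fits well.

Your IL-10 is clearly active, since Tyr705 phosphorylation at 15 minutes is the standard readout. To finish the job:

1. Show unstimulated and stimulated lanes side by side for each donor, with phospho-STAT3 above total STAT3. Keep both bands in the crop and describe them as consistent with STAT3α and STAT3β.

2. If you want numbers, use an unsaturated exposure and divide phospho by total. Both isoforms contain Tyr705, so the phospho signal may also be a doublet, and you should box the same bands on both blots.

3. Report that ratio rather than a fold change, because dividing by a baseline near zero gives large, unstable numbers.

It's worth freezing a few aliquots of stimulated lysate as a positive control for future blots. Keep the IL-10 in single-use aliquots with carrier protein at −80 °C so that it stays active, and go ahead with your experiments.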